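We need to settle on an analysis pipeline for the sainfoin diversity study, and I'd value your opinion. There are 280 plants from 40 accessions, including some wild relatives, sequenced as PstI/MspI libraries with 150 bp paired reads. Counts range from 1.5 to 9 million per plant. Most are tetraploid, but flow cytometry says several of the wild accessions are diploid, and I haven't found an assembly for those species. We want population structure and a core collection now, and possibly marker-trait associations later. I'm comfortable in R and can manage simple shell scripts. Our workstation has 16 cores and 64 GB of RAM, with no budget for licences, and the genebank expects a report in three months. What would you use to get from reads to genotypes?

I'd align everything to the published cultivated sainfoin genome and call genotypes with polyRAD in R, which handles mixed ploidy and uncertain dosage. It's all free and fits your workstation.

Demultiplex with process_radtags, trim adapters with fastp, and align with BWA-MEM to one copy of each of the seven chromosomes, so reads aren't split among haplotypes. Find SNPs with bcftools, retaining allele depths for polyRAD. Start with biallelic sites, mapping quality of at least 20 and data in 80% of plants, then remove likely paralogues using polyRAD's Hind/He statistic.

Export posterior mean dosages, because firm tetraploid calls need roughly 60 reads. Divided by ploidy, these suit PCA and distances for Core Hunter, and the tetraploid dosages can go into GWASpoly later.

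Pilot 24 plants first, including every wild species. If the wild ones map much worse, assemble de novo in Stacks and give those read counts to polyRAD. Its cstacks step can lose shared tags, so if few remain, see whether ustacks (-m 1 -M 2 -N 4) on the pooled, sample-labelled consensus sequences recovers more. Keep tags found in half the plants and collapse those at least 98% identical before aligning, since separate allelic tags hide SNPs. If you'd rather have a single caller, FreeBayes accepts each plant's ploidy, but it's best with deep coverage.

Allow about a month for genotypes, and before choosing the core, check that your main PCA axes don't track read count.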